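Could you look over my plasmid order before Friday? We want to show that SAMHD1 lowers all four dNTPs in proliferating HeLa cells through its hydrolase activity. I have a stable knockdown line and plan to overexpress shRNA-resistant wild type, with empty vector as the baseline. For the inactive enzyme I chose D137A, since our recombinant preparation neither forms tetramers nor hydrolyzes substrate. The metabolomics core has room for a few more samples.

Add D207N to the order and make it your inactive enzyme. D137A disrupts activation, and an overexpressed regulatory mutant can still deplete dNTPs despite a negative result with purified protein. If it did so as your only null, you might wrongly conclude that depletion does not need hydrolysis. Conditions inside a cell might compensate for weak activation, but they would not repair the active site of D207N.

1. Transfect all four plasmids side by side on separate days, and confirm comparable SAMHD1 levels by immunoblot.
2. Expect the highest pools with vector and D207N, the lowest with wild type, and D137A somewhere between them.
3. For each nucleotide, calculate retained depletion as R = (vector − mutant) / (vector − wild type). Zero means no depletion, and one matches wild type. Estimate uncertainty across the transfections.
4. Verify that D207N is near zero, and confirm the ranking with a single-nucleotide incorporation assay.

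Labs have not all seen the same behavior, so spend your spare slots on a pilot to learn where D137A falls in your HeLa line.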